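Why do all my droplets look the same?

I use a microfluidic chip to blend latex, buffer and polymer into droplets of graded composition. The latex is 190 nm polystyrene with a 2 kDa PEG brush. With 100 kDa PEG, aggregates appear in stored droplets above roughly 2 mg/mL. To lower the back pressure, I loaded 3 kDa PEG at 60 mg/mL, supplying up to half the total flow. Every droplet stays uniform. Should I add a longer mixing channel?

Your gradient ends at 30 mg/mL, and the boundary is probably around 80–100 mg/mL. Better mixing will not close that gap.

For brush-coated polystyrene, a sensible first guess for 2–8 kDa PEG is the 100 kDa onset multiplied by 40–50, directly in mg/mL. The hard-sphere depletion formula would put you comfortably above threshold already, but it badly underestimates the dose for these particles. One unproven explanation is that small coils slip into the brush.

Reload the polymer syringe at 300 mg/mL. Droplet concentration equals stock concentration times polymer flow divided by total aqueous flow, so fractions from 0.13 to 0.50 cover approximately 40–150 mg/mL. Hold the latex fraction constant, balance with buffer and include polymer-free droplets. Recheck the pressure, because this stock will be more viscous.

Keep the chip near 20 °C and look for a dense phase that forms quickly and sinks. The factor is not well established across particle types, so try the range in tubes first, extending it if necessary. Check there that dilution reverses the separation.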